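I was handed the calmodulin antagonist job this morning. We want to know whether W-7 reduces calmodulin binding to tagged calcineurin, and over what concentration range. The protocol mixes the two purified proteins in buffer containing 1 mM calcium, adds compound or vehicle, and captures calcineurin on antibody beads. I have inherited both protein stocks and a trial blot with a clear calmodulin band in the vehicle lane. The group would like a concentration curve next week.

Before I treat band loss as the readout, is anything else changing this complex? In living cells, a stimulus can pull partners apart, and an antagonist can prevent it. That is how CGS9343B can leave more calmodulin on KSR1 than vehicle does after EGF. For such an experiment I would need a stimulus time course and resting samples under both treatments.

My tubes, though, hold two purified proteins at fixed calcium. They have no stimulus and no signaling machinery to trigger release. An ordinary titration against vehicle will answer the question.

1. I will set up vehicle and about eight W-7 concentrations in threefold steps, staying within its solubility. Protein amounts, calcium and solvent will be identical throughout.
2. I will include beads with calmodulin but no calcineurin to measure background. A tube with EGTA in place of calcium will confirm that the binding is calcium dependent.
3. I will compare two incubation lengths to make sure that binding has settled, then use one adequate length for everything.
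4. I will capture calcineurin and wash briefly, keeping calcium and the matching drug concentration in each wash so that conditions stay constant.
5. I will blot both proteins, avoid saturated exposures, subtract background and calculate R as calmodulin divided by captured calcineurin. I will also check that capture itself does not fall at high doses, which could indicate aggregation.
6. I will run the series three times independently, plot R(drug)/R(vehicle) against log concentration, and fit a midpoint if the curve covers enough of the decline.

A falling curve will mean that W-7 reduces binding, and a flat one will mean no detectable effect over that range. I will label any midpoint as an apparent IC50 for these assay conditions, since it depends on the protein concentrations. I can start the dilutions this afternoon.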